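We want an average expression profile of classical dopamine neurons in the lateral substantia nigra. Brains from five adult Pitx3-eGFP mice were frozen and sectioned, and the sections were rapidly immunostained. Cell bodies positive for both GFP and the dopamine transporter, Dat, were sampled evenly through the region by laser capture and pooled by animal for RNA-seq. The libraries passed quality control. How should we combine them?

A pooled library arises by adding together RNA from every collected cell. Assuming similar RNA content per cell, a gene's expected signal is M = (1−s)H + sL. Here H and L are its levels in Dat-high and Dat-low neurons, and s is the collected Dat-low fraction. The error in estimating H is therefore s(L−H).

If Dat-low cells form a fraction t in tissue and are recovered R times as readily as the others, then s = Rt/(1−t+Rt).

This matters when adult midbrain is dissociated and sorted on Pitx3-eGFP alone. The reporter includes Dat-low neurons, about half non-dopaminergic, and unequal recovery can turn a t near one tenth into an s above one half. Such pools need a second marker and a comparison with tissue.

These cells, however, were cut directly from sections and chosen for Dat staining. None had to survive dissociation, and Dat-low neurons were not selected, so s is approximately zero and M estimates H. Normalise each library for depth, average across the five mice, and report the variation between animals as usual.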